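To measure how often a reverse transcriptase hops from one template to a chosen second one, biochemists count lengthened products on a gel. But the enzyme also hops onto spare copies of the first, making products of similar length that pad the count.

Gene therapy laboratories have a related difficulty when purifying the vector AAV8 by density. Some particles display a protein segment that belongs inside, and appear less potent, yet they band with the rest. In each case the separation is blind to the difference that matters, and a mixture passes as one substance.

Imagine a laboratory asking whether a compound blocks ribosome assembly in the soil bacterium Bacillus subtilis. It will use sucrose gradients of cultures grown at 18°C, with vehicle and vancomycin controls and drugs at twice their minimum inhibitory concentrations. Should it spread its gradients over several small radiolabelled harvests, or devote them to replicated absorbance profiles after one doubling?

The second design leaves sedimentation speed to identify the particles, just as length and density did above. Unfinished subunits are the expected species, and material from injured cells is the potential companion. Combining them would exaggerate any assembly block.

In E. coli, about one doubling at 15°C in vancomycin, a cell-wall drug, can produce a 40S particle right where large-subunit precursors run. Lysis may be responsible. Whether Bacillus does likewise is only a suspicion, which following the vancomycin control over time would test.

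The laboratory should choose several harvests, adding labelled uridine with the drugs and sampling at about 1%, 15% and 100% of a doubling. If cultures lose turbidity or the control gains a peak, comparisons belong earlier. A convincing precursor should appear promptly, carry immature rRNA and assembly factors, and become a mature particle once the drug is replaced with a 1000-fold excess of unlabelled uridine.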